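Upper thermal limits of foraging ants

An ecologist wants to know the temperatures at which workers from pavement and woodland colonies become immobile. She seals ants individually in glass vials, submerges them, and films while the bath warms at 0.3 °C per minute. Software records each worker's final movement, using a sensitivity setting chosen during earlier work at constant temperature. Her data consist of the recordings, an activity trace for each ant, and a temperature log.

A final-movement score suffers from two competing errors. Overlooked twitches bring it forward, while bubbles, debris and flicker after coma push it back. Their balance depends on the assay. A setting that scores far too early at constant heat can therefore overestimate the critical thermal maximum on a ramp, probably because warming water adds artifacts. The error equals heating rate times timing error: here, five minutes would add 1.5 °C.

The ecologist should first record dead workers over the complete ramp. She then sums all activity in 15-second bins, subtracts the dead workers' maximum, and sets negative values to zero. Plots against measured temperature should show a peak and a collapse, and any much later endpoint calls for video inspection.

Next she scores a subset by eye from each habitat and assay, calculates automated minus manual values, and tests whether method matters and whether its effect depends on habitat. Last midline crossing and total distance provide useful additional comparisons.

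Support for the upward bias is limited, and no general correction exists. Her manual scores must settle its direction for ants.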